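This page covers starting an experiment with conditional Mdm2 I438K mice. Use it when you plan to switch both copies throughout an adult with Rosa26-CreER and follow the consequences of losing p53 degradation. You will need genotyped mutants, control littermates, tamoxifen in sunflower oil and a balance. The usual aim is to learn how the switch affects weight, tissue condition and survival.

Most newcomers reach for the standard intraperitoneal injection. Do not use it here, as it gives these mutants diarrhea, gut lesions and weight loss requiring euthanasia.

1. Deliver tamoxifen subcutaneously. The allele recombines efficiently and p53 rises, while weight and intestinal histology remain essentially normal.

2. For animals heavier than 20 g, use 3 mg on the first day and 2 mg on each of the next three. This schedule works without any dose reduction.

3. Dose controls the same way, but never treat their health as proof that a procedure is harmless to mutants. They cannot show injury that also requires the mutation.

4. Record weights and assay plasma, because appearance hides damage. Lipase stays high, reflecting pancreatic injury, and liver enzymes rise slightly before settling.

5. Check males for hernias, which bring some of any genotype to humane endpoints at around two months.

6. Allow for unswitched cells possibly repopulating organs. Before declaring p53 degradation dispensable, finish every long experiment with a fresh recombination measurement.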